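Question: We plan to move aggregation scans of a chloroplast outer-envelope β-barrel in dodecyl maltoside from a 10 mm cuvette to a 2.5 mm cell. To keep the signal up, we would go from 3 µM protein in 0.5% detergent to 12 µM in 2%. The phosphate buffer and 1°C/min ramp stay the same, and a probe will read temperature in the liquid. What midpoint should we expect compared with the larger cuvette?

Best answer: Most people would ask whether the two cells lag differently behind the heating block, but you will measure the liquid's own temperature. The less visible change is that you are compensating for the optics by concentrating the whole mixture. A shorter path can restore the amount of material in the beam, but the molecules still experience more crowded surroundings. If two components pull a process in opposite directions, there is no rule that multiplying both by four gives a draw.

Your additional protein should favour clumping, while the additional detergent may hinder it. For a barrel in LDAO, the net result can be a higher midpoint, even when micelles already far outnumber proteins, probably because they keep unfolding molecules from touching. I would suspect an upward shift for you too, which could easily be blamed on the new cell. With another protein and detergent, however, both its direction and size need measuring.

Do not treat the scans as interchangeable because their ratios match. Using just one cell, run 3 to 15 µM protein at a constant 0.5% detergent. Then run 1.5, 3, 6 and 12 µM in 0.25%, 0.5%, 1% and 2%, respectively. You need both series because their slopes can have opposite signs. Check folding and oligomers beforehand, and blank each sample with its own detergent concentration. To compare the cells themselves, put an identical mixture in each.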